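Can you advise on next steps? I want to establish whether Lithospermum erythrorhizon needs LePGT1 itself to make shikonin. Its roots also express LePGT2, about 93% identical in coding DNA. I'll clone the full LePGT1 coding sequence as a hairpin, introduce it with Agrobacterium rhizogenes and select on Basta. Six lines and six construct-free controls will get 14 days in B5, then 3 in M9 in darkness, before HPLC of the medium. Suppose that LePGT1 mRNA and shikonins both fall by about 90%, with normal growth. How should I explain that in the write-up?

Write that silencing with a LePGT1 hairpin greatly reduces shikonin production, which supports a requirement for LePGT activity. You could not yet say that LePGT1 itself is required, because the construct will very probably silence LePGT2 as well.

Dicer cuts a hairpin into small RNAs of about 21–24 nucleotides. At 93% identity, the two genes differ at only about one base in 14. If the differences were evenly random, roughly a fifth of the 21-nucleotide products would match LePGT2 perfectly, and many others would match well enough to act. A full-length hairpin therefore supplies plenty of guides against both transcripts.

A 90% fall in shikonins could then mean that LePGT1 does most of the work, that LePGT2 does, or that either is sufficient and you have suppressed both. Normal growth argues against general sickness, but neither that nor the construct-free controls separates these explanations.

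Next, measure both transcripts in your lines with validated gene-specific primers, preferably in the untranslated regions, outside the hairpin sequence. If LePGT2 is unexpectedly unchanged, the case for LePGT1 becomes much stronger. If it falls, describe the lines as double knockdowns. To answer your original question, knock out LePGT1 with CRISPR guides that discriminate between the genes, or target a divergent untranslated region by RNAi, and confirm that LePGT2 is spared. Loss of shikonin in those lines, ideally restored by a resistant LePGT1 copy, would establish the requirement.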